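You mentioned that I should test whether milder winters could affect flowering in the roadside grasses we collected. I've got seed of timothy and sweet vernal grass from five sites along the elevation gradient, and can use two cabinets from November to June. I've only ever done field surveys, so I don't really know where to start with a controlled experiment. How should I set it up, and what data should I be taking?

Start by varying winter length. Sow in November and raise plants for eight weeks at 18 °C with eight-hour days. Then run one cabinet as winter (5 °C, eight-hour days), moving batches in from the warm one for 12, 8, 4 or 0 weeks, timed to finish together in April. Switch both cabinets to 18 °C and 16-hour days, and randomize pots across them. Much longer days can replace cold in timothy and hide the effect you're testing.

Aim for eight plants per species, site and treatment (320 small pots), from several mothers. If space is tight, use three sites.

Record tiller number in April, first heading date twice weekly, and final head count, keeping plants that never flower in the data. Judge flowering by heads, since timothy's stems and leaf counts can mislead. Expect sweet vernal grass to respond more, since timothy often flowers without cold. Test germination now, and put a temperature logger in each cabinet.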